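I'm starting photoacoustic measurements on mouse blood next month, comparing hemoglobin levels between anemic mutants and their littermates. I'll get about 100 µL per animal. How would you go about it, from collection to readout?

I'd measure fresh, well-mixed whole blood in one fixed tube near 800 nm, where oxygenation barely affects absorption, and calibrate against a conventional hemoglobin assay.

Collect from the submandibular or saphenous vein into EDTA microtubes sized for 100 µL, and invert immediately. Keep the site, anesthesia and time of day consistent, and avoid squeezing, which causes hemolysis and dilution. Check that your approved volume suits small, anemic animals. Reserve about 20 µL for a HemoCue, Drabkin's assay or blood count, and measure within a few hours, rejecting clotted samples.

Mount thin-walled polyethylene tubing of about 0.5 mm bore in degassed water at the transducer focus. A 5 cm length holds about 10 µL, so with short connections you can manage three separate fills. Hold the temperature within half a degree, since amplitude changes by several percent per degree near room temperature. Mix just before loading, read promptly, and flush with saline and then air between samples without moving the tube.

Start around 5 mJ/cm², average 100 to 200 pulses normalized to pulse energy, and use the peak envelope amplitude at fixed gain. Add 750 and 850 nm if you want oxygenation. Run a saline blank and an India ink reference every session, and measure littermates together, blinded and in random order.

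Before using the mutants, make standards spanning roughly 4 to 18 g/dL by recombining pooled wild-type cells and plasma. This gives you practice and shows whether the response flattens at the high end. Average the fills to one value per mouse, and account for litter and sex in the comparison. Six to eight per genotype is a reasonable start for a clear anemia.

If the mutation changes red cell size or shape, also measure lysed, cleared aliquots against lysed standards to remove scattering differences. If the cells are fragile, spin a capillary and look for red plasma, since substantial lysis can lower near-infrared amplitude at the same total hemoglobin and exaggerate the anemia. The effect is uncertain in anemic mouse blood, so check red samples against your conventional assay. If you only need hemoglobin concentration, a blood count alone is simpler and also gives you cell indices.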